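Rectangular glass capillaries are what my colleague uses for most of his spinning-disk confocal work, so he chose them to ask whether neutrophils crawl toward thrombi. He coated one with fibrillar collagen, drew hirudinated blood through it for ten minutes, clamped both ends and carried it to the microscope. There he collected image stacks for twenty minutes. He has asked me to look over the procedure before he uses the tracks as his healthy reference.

He should repeat the run with the pump beside the microscope. Clamping retains the blood but stops its flow, which slows healthy neutrophils and takes away their upstream bias. Existing thrombi are not enough, probably because the guiding signal needs both fresh platelets and a current to carry it.

He should draw labeled whole blood through at about 100 s⁻¹ without interruption, allowing ten minutes for growth and twenty for imaging, then confirm that crawling favors upstream. The clamped capillary can serve as a negative control, showing how large the effect is in his setup.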